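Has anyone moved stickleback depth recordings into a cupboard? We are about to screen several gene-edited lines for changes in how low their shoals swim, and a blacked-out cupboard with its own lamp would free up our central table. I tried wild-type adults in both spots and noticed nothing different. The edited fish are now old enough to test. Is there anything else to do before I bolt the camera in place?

Keep the camera movable, because each edited line needs both spots. Your wild types cannot tell you whether a mutant overreacts to exposure. Among zebrafish, controls can ignore an enclosure that completely hides one mutant's bottom-dwelling and brings another to the surface. Support for this is slim, and I can't say whether sticklebacks do it, but the following will tell you for your lines.

Use one clear tank at a fixed water depth, either uncovered on the table with a wide view or shut in the cupboard, at comparable brightness. Let groups of ten acclimatise for five minutes, then take ten minutes of side-view video. Balance which location comes first.

For each group, average the fraction of fish in each vertical third. Work out D = edited mean − wild-type mean per location, with groups as replicates. D(table) − D(cupboard) measures how much the setting matters.

Only clear a line when its intervals rule out an important effect in both places, and name both in your report.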